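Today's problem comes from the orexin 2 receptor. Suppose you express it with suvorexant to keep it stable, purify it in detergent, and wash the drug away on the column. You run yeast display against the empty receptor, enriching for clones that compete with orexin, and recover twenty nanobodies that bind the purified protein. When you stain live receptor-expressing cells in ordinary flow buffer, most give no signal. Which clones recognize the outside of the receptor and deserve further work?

You can't tell yet. Before discarding any, stain again with suvorexant present, and with several other ligands too.

A nanobody that reaches into the pocket can touch both receptor and drug, and may bind too weakly without the drug. Why would you recover it against washed receptor? Perhaps some drug remained, or perhaps empty receptor takes different shapes in detergent and in membranes. Neither explanation is established.

So give every clone these conditions: vehicle, suvorexant, any other ligand used in production, an agonist, and at least two more antagonists differing in size and substituents. The partner can be a drug the selection never saw. If you're short of wells, keep vehicle and suvorexant itself. An analog won't do, because one changed functional group can abolish binding.

Preincubate the cells with 10 µM ligand for 30 minutes at 4°C. Add an equal volume of nanobody to reach 250 nM, and wait one hour. You have just halved the ligand concentration, L, so check that occupancy, L/(L + Kd), is still near 99%. Weak ligands need more. Keep ligand saturating, usually at 5 µM, through washes, secondary staining, and acquisition. Gate on surface receptor using a separate tag, and compare with receptor-negative cells given the same ligand. Start by calling fivefold over background in any condition a hit.

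Now sort the hits into ligand-independent, ligand-blocked, and ligand-dependent groups. Clones negative everywhere stay unassigned while you test permeabilized cells. Titrate the dependent clones with and without ligand, and advance them as candidate allosteric modulators. For function, titrate the partner antagonist against fixed orexin, with and without nanobody. Measure radioligand dissociation too, since it can slow without an obvious change in signaling.

The evidence here comes from one peptide receptor, so let your own plate tell you how many clones come back.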